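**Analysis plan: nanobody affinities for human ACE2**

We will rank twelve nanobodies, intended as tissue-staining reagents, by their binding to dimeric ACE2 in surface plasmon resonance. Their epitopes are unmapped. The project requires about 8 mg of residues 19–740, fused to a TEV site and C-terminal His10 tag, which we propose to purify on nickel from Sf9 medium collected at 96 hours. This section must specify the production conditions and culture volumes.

The main supply will be ACE2 T371W, cultured without EDTA. The wild-type ectodomain is a zinc carboxypeptidase that cuts away its own C-terminal tag in these cultures. It is secreted well but recovered poorly on nickel, so a routine preparation would look like an expression failure. T371W blocks the substrate pocket, retains the tag and still dimerizes. At about 10 mg/L, 1.5 liters will cover our needs with a margin.

Because our nanobodies may bind surfaces that the mutation affects, each will also be checked against wild type. That reference batch will receive 1 mM EDTA at infection, be purified on EDTA-resistant nickel resin and be stored in 100 µM EDTA. Before use, we will dilute the EDTA to 1 µM and incubate with 10 µM zinc chloride for 30 minutes at room temperature. We will allow one liter for 1 mg or less. EDTA depresses the mutant's yield just as far, so it will stay out of the main culture.

Nanobodies that bind both forms alike will be ranked on T371W, and any others on wild type.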